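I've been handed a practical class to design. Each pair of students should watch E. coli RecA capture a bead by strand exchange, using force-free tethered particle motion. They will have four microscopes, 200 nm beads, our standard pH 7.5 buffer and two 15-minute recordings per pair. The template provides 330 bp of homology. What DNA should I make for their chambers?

The class depends on a reasonable share of brief meetings becoming permanent, and each meeting is with a small piece of DNA held on glass. When such a piece is double-stranded right to its tips, hardly any meetings last. The likely explanation is that the newcomer has nowhere convenient to begin pairing, though that isn't established.

The easy choice, an anchored PCR product, would put us in exactly that position. At pH 7.5, students would see almost no exchange, and would either doubt their pipetting or mistake a stuck bead for success. Buffer at pH 6.5 gives about 5% stable tethers, which is thin for two recordings.

So I'll give the target single-stranded ends, which should make 10–20% of encounters stable. The 330-nucleotide anchored strand will be fully complementary to the strand on the bead. A 256-nucleotide outgoing strand will sit in its middle, leaving 37 nucleotides open on either side, within the working range of 35–40. I'll gel-purify the annealed hybrid in advance, so that bare anchor strands can't imitate exchange. Each pair will make one recording with RecA and one without, and should find only about 1% stable capture in the second.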